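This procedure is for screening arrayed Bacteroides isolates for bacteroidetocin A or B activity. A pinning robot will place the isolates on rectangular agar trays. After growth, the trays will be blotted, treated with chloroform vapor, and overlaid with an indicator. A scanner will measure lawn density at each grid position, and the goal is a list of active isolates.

Grid scoring credits the nearest pin, but these producers often cause irregular, sometimes distant clearing.

1. Inspect whole trays and leave irregular patches unassigned, because position cannot identify their source.
2. Retest every possible source alone on duplicate plates, to exclude neighbors.
3. Blot, chloroform, and overlay a producer-free plate identically, to expose handling faults. Fix the technique if it shows gaps.
4. Leave the patch unconfirmed if nothing clears, and score compact zones normally. If stray clearing recurs only with one isolate, list it as active and plate it separately.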